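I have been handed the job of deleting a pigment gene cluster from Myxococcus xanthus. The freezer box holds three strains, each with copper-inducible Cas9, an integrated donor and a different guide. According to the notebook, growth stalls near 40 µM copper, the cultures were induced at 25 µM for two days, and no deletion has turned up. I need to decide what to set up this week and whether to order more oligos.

Ordinarily I would keep copper low enough for growth and swap guides, but that could discard usable guides that merely lacked Cas9. I don't need growth during induction. I only need survivors afterward. I'll grow the strains without added copper, wash them, give them 200 µM for four hours, about one generation, and plate in soft agar without inducer. Wild type tolerates roughly 500 µM, so the metal itself should be bearable. Rescue is far from proven, so I'll include a 25 µM culture for comparison. The oligos can wait.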